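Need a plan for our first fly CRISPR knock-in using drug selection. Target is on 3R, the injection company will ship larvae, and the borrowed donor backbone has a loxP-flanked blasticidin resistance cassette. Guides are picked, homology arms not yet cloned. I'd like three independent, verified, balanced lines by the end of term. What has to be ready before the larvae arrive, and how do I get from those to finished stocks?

Start the donor now, and allow about ten weeks at 25°C after the larvae arrive. Sequence the guide sites in the injection strain, clone roughly 1 kb arms from it, and make sure the donor can't be recut. Sequence the finished plasmid, checking that the cassette has a fly promoter.

Before booking about 300 embryos, expand a third chromosome balancer stock such as TM3/TM6B and test your genotyping primers. Titrate blasticidin on your own food, trying 10, 25, 50 and 75 µg/ml, added below 60°C. Choose the lowest dose that kills all nonresistant flies, ideally confirming that resistant heterozygotes survive. Have balancer virgins ready as the injected flies eclose.

Raise the shipped larvae on plain food, because they are only mosaic. Cross each adult individually to balancer flies, let them lay on drug, then flip them to plain food as a backup. If Hsp70 drives the cassette, uninduced expression may be too weak at your locus, so give a second set of drug vials 30 minutes at 37°C on days 1, 3, 5 and 7 after setup, alongside nonresistant controls. Cross resistant offspring singly to the balancer again, genotype them once larvae appear, and intercross drug-selected progeny carrying the same balancer. Only lines from different injected parents count as independent, so carry five or six.

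Verify both junctions with primers outside the arms, sequence the edit, and test for plasmid backbone, since whole-donor integrations also survive selection. Cross out Cas9 along the way. Cre excision adds two or three generations, so postpone it unless the cassette disrupts your experiment.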